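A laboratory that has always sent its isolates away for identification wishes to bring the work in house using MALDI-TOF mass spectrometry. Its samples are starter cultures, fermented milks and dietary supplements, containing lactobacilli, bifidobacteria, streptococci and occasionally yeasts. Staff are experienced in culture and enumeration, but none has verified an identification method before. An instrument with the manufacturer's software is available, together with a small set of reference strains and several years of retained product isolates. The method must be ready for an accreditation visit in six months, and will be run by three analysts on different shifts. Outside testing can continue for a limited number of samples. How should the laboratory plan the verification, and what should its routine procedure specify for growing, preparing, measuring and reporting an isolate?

Verify against independently identified isolates, agreeing the scope with the accreditor first. Check library coverage in month one, test through month four, and leave two months for documentation and competency records.

Use the reference strains plus about 50 retained isolates, including close relatives and yeasts. Require at least 95% agreement, reserving outside sequencing for discrepancies. Have each analyst run ten blinded isolates on three days.

Specify pure 24 to 48 hour cultures on MRS for lactobacilli, anaerobic MRS with cysteine for bifidobacteria, M17 for streptococci and Sabouraud for yeasts, with defined temperatures. Prepare duplicate spots with formic acid and HCCA matrix, using tube extraction for failures. Include calibration, a positive control and a blank each run.

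Report species when duplicates agree above the manufacturer's threshold, report inseparable relatives as groups, and refer unresolved isolates. If using the stock Biotyper 3.1.66 library, request L. rhamnosus PCR first for directly spotted supplement isolates reading as L. zeae at 1.7 to 2.0, since that is their likeliest identity.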